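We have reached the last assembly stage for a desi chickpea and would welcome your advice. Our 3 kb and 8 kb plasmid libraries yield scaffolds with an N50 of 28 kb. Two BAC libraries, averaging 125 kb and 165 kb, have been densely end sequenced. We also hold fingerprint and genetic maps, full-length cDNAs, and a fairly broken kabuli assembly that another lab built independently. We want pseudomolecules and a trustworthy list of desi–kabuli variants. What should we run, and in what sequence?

The most important move is to link your scaffolds through the kabuli assembly before either BAC library goes in. Your BACs reach four to six scaffolds ahead. Used now, they would tend to sort neighbors into interwoven chains, each treating the others as empty space, and the total length could be badly exaggerated. Dense ends do not prevent this, and fingerprints are too coarse to untangle it.

1. Build the starting scaffolds with the 3 kb pairs followed by the 8 kb pairs. At every stage, reject joins backed by fewer than two pieces of evidence.
2. Verify that the kabuli scaffolds agree with your genetic map. Fragmentation is tolerable, because most of their breaks will differ from yours. Extensive rearrangement is not, and in that case you should replace steps 3 and 4 with 40 kb fosmid end pairs.
3. Measure desi–kabuli divergence in single-copy sequence and set an alignment identity threshold accordingly. Use dynamic programming to combine passing hits into unique anchors, permitting short interruptions for repeat polymorphisms.
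4. Link desi scaffolds that occupy successive positions on the same kabuli scaffold. Carry over their order, orientation and estimated separation. Fill the gaps with Ns, since imported kabuli bases would compromise your variant list.
5. Add the 125 kb BACs, then the 165 kb BACs, and finally anchor to the maps.
6. Compare the summed span with a genome size estimated from the starting scaffolds plus unassembled reads. A big surplus suggests that interwoven chains remain.
7. Graph genetic against physical marker positions. A conflict present in both independent assemblies may be a map error. Tally the cDNAs that align whole to mapped sequence, and make sure unplaced scaffolds are gene poor.

Support for this strategy comes from very few genomes. Record which joins depend on kabuli, and seek your own BAC or marker support for them, as they could hide structural differences.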